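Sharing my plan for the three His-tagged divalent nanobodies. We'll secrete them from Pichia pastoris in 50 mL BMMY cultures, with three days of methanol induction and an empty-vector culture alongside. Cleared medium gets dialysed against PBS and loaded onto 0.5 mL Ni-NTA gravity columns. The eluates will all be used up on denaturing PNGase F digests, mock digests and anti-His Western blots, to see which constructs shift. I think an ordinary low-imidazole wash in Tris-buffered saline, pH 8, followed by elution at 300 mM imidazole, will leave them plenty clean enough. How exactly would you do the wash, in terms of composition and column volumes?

The readout is an anti-His Western, so I only need to remove things that would block the digest, distort the gel or mimic a tagged band.

I first wonder about binding, since BMMY is mildly acidic and full of peptides and other small molecules that can interfere with nickel resin. Dialysis against PBS largely deals with both problems. Pichia also sheds mannans and mannoproteins, and some could survive a simple wash. That would matter if the released glycans were being profiled, but they should be invisible to an anti-His antibody, and I doubt that traces would overwhelm the usual excess of PNGase F. Any cross-reacting host protein should turn up in the empty-vector eluate.

Could the elution buffer spoil the digest? PNGase F works well around pH 8, and the imidazole will be diluted in the reaction, so I expect little trouble. Proteolysis of the linker during three days of induction could give smaller bands, but these would also appear in the mock digest, and a harsher wash would not remove tagged fragments anyway. I see no reason for detergent, high salt or a second column, and I am confident that the ordinary wash will do.

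I would use 20 mM Tris, 150 mM NaCl and 20 mM imidazole, adjusted to pH 8.0 after adding the imidazole. Once the load has drained, I would wash with 20 column volumes, which is 10 mL for a 0.5 mL bed, applied as two 5 mL portions. Then I would elute as planned with 300 mM imidazole in the same buffer, collecting five 0.5 mL fractions and expecting most of the protein in the first three.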